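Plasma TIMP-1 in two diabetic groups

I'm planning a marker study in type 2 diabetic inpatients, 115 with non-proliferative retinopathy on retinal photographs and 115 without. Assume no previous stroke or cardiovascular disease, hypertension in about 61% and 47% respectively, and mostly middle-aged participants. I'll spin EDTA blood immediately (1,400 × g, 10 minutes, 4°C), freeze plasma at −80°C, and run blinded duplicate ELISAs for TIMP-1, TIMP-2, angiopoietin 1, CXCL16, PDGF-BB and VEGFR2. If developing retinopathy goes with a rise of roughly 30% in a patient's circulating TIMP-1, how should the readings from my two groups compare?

The obvious expectation is that the retinopathy group will average about 30% higher. If patients without retinopathy read 100 ng/mL, for example, those with it should read around 130 ng/mL, with considerable overlap between individuals.

What could undo this is that you are comparing different people, so the groups might have differed in TIMP-1 even without retinopathy. Hypertension is the visible candidate, since it can accompany higher TIMP-1 and is more common in your retinopathy group. However, the imbalance is only 14 percentage points. If hypertension raised TIMP-1 by an illustrative 20%, it would add roughly 3% to the group ratio. Even a doubling in every hypertensive patient would add only about 10%. It would push the difference slightly upwards, and could neither hide a 30% rise nor plausibly produce one alone. Including it as a covariate in a regression of log TIMP-1, with the usual terms for age, diabetes duration and kidney function, is enough.

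Your numbers are also ample. Assuming a between-patient coefficient of variation of roughly 30–40%, 115 patients per group gives a standard error of about 4–5% on the ratio. An observed ratio of 1.3 would then have a 95% confidence interval of roughly 1.2 to 1.4. Both groups get the same prompt processing and blinded assay, so handling should not favour either, and duplicate ELISA error will be small beside the variation between patients.

The straightforward expectation holds. Plasma TIMP-1 should read roughly 30% higher in the retinopathy group, a clearly detectable difference that will shrink only slightly after adjustment for hypertension.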